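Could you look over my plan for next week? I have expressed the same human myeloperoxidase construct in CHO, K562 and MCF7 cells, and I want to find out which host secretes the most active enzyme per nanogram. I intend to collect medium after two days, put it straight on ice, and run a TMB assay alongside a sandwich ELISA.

Put catalase in the cultures from the start of conditioning. Otherwise, hydrogen peroxide from cells and medium destroys a different share of each host's myeloperoxidase activity while leaving the antigen detectable, which can reverse your ranking. Ice comes too late.

Try 0.5 µM, then settle on one dose at which activity per nanogram has leveled off in all three hosts. Keep flasks dark, replace the supplemented medium every 24 hours, and add 50 nM catalase to each harvest. Because catalase competes for the TMB reaction's peroxide, bind the myeloperoxidase to antibody-coated wells and wash first. Run your ELISA in separate wells.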